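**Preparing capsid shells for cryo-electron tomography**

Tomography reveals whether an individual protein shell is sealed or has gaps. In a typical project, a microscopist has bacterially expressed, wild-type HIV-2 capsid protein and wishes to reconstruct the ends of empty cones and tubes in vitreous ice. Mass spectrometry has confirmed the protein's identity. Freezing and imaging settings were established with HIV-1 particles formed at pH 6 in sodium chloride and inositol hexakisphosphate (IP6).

The choice of anion comes before any instrument setting. Sodium chloride generally leaves HIV-2 capsid protein unassembled, even at 3 M with IP6 present, so the inherited buffer risks a session spent imaging free protein. Molar glutamate brings about assembly in minutes.

Combine potassium glutamate, potassium HEPES and IP6 to give final concentrations of 1 M, 50 mM and 1 mM, respectively. Start the reaction by adding protein to 200 µM, and hold it at 37 °C for an hour.

The next consideration is pH, which should be 7.0 for cones and tubes. The two viral proteins respond differently to acid, with HIV-1 forming cones and HIV-2 chiefly forming small spheres. Retain IP6 when studying closure, because its omission favors open tubes and sheets.

Concentrated solutes reduce contrast in ice, so freezing conditions will need fresh attention, and particles cannot be assumed to survive dilution. The anion preference itself is thinly documented and has not been uniform across laboratories. Screen parallel chloride and glutamate reactions by negative stain before committing to tomography.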